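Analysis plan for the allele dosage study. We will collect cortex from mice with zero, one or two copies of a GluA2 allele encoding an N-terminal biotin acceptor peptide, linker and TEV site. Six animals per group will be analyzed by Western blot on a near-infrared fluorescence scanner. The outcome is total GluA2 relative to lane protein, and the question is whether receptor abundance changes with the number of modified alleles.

The dosage trend will be estimated from TEV-cleaved lysates. This insert makes GluA2 blot as a faint, smeared doublet, and removing it restores one band at the wild-type level. Untreated samples could therefore mimic a loss with each added allele, although the mechanism remains open.

Before denaturation, every lysate from all three genotypes will be divided between TEV and vehicle. Pairs will be blotted together with an antibody against the retained receptor. After confirming complete digestion, we will integrate the entire band region, normalize to loading, and regress the cleaved values on allele count.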